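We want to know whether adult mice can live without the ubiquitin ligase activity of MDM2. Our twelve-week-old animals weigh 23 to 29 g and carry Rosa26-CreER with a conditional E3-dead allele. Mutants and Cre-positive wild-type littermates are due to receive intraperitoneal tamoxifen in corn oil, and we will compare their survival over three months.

Observed harm = allele effect + injection effect + their interaction. Controls experience only the injection effect, so subtracting them leaves allele effect plus interaction. That interaction can dominate: abdominal dosing apparently stresses the gut just as p53 accumulates, making a survivable genotype look lethal.

To shrink that term, keep the dose and change the route. With protocol approval, inject subcutaneously, giving 3 mg on day 1 and 2 mg on days 2–4. Confirm recombination and p53 accumulation, so that weak induction cannot explain survival. The evidence is thin, so pilot first, weighing daily.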